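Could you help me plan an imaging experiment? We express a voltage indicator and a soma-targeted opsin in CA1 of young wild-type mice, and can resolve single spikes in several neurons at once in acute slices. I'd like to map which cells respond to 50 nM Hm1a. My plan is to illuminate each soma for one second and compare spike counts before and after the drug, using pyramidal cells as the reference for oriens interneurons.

Keep the imaging, but evoke spikes with a Schaffer collateral electrode and leave inhibition unblocked. Prolonged somatic illumination resembles a long current step, which can miss Hm1a, probably by bypassing dendritic amplification.

Deliver single shocks at 1 Hz and adjust them until your target cells fire on about half the trials. One intensity won't suit every neuron, so select those near 50% and record a fresh baseline. Then apply the drug with the stimulus unchanged and measure spike probability again.

Expect pyramidal cells to increase along with oriens interneurons. Your reference must therefore be vehicle-treated slices imaged on the same schedule. Record the fiber volley and field EPSP slope to detect altered input.

For a cell-by-cell map, collect fifty trials per condition. With probabilities p1 before and p2 after, the change has a standard error of sqrt[(p1(1−p1) + p2(1−p2))/50], about 0.10 for independent trials. Require a change exceeding both twice that error and the vehicle range. This rule and the optical adaptation are unvalidated, so confirm a few cells by patching.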